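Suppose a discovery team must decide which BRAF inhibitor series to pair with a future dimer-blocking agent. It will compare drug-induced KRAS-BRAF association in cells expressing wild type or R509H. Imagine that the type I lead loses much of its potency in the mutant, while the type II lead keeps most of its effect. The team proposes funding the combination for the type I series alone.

Question 1. Does the type I shift predict how much a dimer blocker would achieve?

It does not. R509H weakens binding of representative type I compounds to purified kinase domain roughly four- to sevenfold. Poorer binding can therefore inflate the apparent need for dimers.

Question 2. Does the surviving type II response justify excluding that series?

No. Representative type II compounds bind R509H normally and still dimerize it in cells, at about two- to fourfold higher doses. The response could be using those dimers.

Question 3. What should the team measure before allocating money?

It should run tracer displacement for each lead on both purified proteins, keeping depletion low and using each protein's tracer Kd in Ki = IC50 / (1 + [tracer]/Kd). It should also measure cellular dimerization by BRET at the doses used for KRAS association. With binding preserved and induced dimers eliminated, a lost response supports dependence and a retained one supports independence. The team should base funding on pairs that meet both conditions, and try other compounds or mutants for any series that lacks one.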